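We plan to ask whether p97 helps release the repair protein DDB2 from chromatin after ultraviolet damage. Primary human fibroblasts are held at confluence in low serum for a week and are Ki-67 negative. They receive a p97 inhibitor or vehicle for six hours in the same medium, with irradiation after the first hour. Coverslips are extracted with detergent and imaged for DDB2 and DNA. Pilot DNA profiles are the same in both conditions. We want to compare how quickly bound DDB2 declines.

The analysis will be a standard comparison of retention over time. In proliferating cultures, six hours of p97 inhibition appears to stall every phase, so matching DNA profiles can conceal a large difference in how far cells have progressed. Those cultures need an EdU label before dosing, followed by measurements of DNA content. Our fibroblasts have left the cycle before the drug arrives. Neither group is advancing, and there is no S-phase cohort to follow, so we will proceed without that experiment.

1. We will fix coverslips just before irradiation, ten minutes afterwards, and at one, three and five hours. Each time point will include unirradiated coverslips with and without inhibitor.
2. All samples will undergo the same extraction and staining, and will be imaged at fixed settings that avoid saturation.
3. Nuclei will be outlined using the DNA channel, with treatment labels hidden. We will exclude overlapping or fragmented nuclei and record cell counts to detect any unequal loss.
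4. For each coverslip, we will take the median nuclear DDB2 intensity. Subtracting the value for the matching unirradiated coverslip will give the damage-induced signal.
5. We will calculate the fraction retained as the damage-induced signal at each later time divided by that at ten minutes. We will also report the ten-minute values, so that altered initial binding is visible.
6. The experiment will be run on at least three independently prepared cultures. Each culture will count as one replicate, with its inhibitor and vehicle samples paired.
7. The primary result will be the paired difference in the fraction retained at three hours, with its confidence interval. The full time courses will be plotted alongside it.

If initial binding is comparable and the signal declines more slowly with inhibitor, we will conclude that p97 activity promotes the clearance of DDB2 from damaged chromatin in quiescent fibroblasts.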